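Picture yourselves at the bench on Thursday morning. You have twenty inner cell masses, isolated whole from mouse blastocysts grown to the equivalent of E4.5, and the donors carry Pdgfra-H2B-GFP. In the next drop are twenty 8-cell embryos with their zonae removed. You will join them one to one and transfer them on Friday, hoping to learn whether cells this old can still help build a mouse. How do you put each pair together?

Switch on the fluorescence, find the green primitive endoderm, and press that face against the blastomeres. The epiblast points away. Many of you would do the reverse, to help the epiblast mix in. But this ICM cannot make trophectoderm, so the host has to wrap around it, and endoderm left pointing outward simply stays outside, occupying the place where trophectoderm belongs. Those embryos will fool you. They cavitate, they can even implant, and yet they fail before birth. So remember to put green against the host, and treat green on the finished blastocyst's surface as failure.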